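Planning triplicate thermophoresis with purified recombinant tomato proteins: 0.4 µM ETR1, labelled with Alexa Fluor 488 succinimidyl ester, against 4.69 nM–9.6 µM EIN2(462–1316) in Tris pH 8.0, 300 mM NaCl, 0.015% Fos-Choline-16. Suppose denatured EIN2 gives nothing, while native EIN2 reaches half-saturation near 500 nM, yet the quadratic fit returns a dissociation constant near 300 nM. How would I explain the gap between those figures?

The two figures describe different quantities. Half-saturation is read against total EIN2, whereas the dissociation constant equals the free EIN2 concentration at half occupancy. They coincide only when the receptor binds a negligible fraction of the ligand, which is not the case at 400 nM ETR1.

The Alexa Fluor label could alter affinity by modifying lysines near the binding surface. However, both figures come from the same curve on the same labelled receptor, so any such change would move them together and could not create the gap. Partly inactive ETR1 would matter modestly: if only half could bind, the same midpoint would imply a constant near 400 nM. Nothing given suggests this, and the flat denatured control supports binding that depends on folded EIN2.

The gap is the expected result of ligand depletion. For one-to-one binding at half-saturation, 200 nM ETR1 is occupied and holds 200 nM EIN2, leaving 300 nM of the added 500 nM free. The midpoint is therefore Kd plus half the receptor concentration. The quadratic fit already accounts for this, so the dissociation constant to report is about 300 nM.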